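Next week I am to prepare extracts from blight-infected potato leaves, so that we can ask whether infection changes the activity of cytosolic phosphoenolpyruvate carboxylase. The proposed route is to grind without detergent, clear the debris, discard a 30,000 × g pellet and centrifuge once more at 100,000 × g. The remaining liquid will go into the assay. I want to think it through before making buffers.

The discarded pellet makes me pause. If I were capturing clathrin or Ara6 compartments from infected Nicotiana benthamiana, it would be my best source of co-purifying RXLR effectors, and for vesicle cargo in potato I would compare pull-downs from both pellets. But this enzyme is soluble and ends up in the last supernatant. Every membrane I remove makes my sample cleaner, so there is nothing to rescue.

I'll grind matched amounts of infected and mock-treated leaf in cold buffer with protease inhibitors, then filter. Clearing will take 10 min at 1,000 × g and 40 min at 16,000 × g. After that come an hour at 30,000 × g and an hour at 100,000 × g, with the liquid carried forward each time. I'll desalt it and measure initial rates the same day, against blanks lacking phosphoenolpyruvate, recording protein concentration and tissue mass for normalization.

The proposed route stands, and both pellets can go in the waste.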